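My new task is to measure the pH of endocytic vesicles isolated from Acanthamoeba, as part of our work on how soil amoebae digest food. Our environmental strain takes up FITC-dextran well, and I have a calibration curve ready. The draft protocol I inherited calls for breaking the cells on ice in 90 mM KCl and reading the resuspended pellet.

First I must split a culture and test the lysis buffer, because acidity lost during isolation may not return with ATP. Dictyostelium vesicles can clump and alkalinize above approximately 25 mM monovalent ions, probably as incoming cations displace protons. If mine behave similarly, the draft would give me a falsely high pH. Support is mixed even in Dictyostelium, and the limit may not carry over to my amoeba.

My baseline will contain 210 mM sucrose, 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol, taken to pH 7.3 with Tris. For the other portions, I will replace some sucrose with 25, 50 or 90 mM KCl, preserving osmolarity.

Each portion stays in its own cold buffer through lysis, clearing and pelleting, with no long purification. I will add 1 mM ATP and 10 mg/ml albumin, read pH promptly, look for aggregates and confirm the gradient with 2 µM nigericin. Unless added salt proves harmless, I will stay with sucrose.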